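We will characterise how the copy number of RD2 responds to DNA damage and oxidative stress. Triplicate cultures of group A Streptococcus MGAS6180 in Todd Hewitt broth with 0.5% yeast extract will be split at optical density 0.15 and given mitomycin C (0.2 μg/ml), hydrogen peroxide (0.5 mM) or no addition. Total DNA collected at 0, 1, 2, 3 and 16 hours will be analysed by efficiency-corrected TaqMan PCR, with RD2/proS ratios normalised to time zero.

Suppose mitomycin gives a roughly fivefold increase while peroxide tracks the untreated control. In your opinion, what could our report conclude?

Our ratio measures RD2 copies per copy of a chromosomal gene. Excision alone would leave that about unchanged in total DNA, so a fivefold rise points to extra replication.

Could stalled chromosome replication mimic it? Mitomycin can enrich sequences near the origin, but we would need RD2 to lie much closer to the origin than proS, with a very steep gradient between them. That is an unlikely source of a full fivefold change.

Could the peroxide be too weak? Rich broth consumes some, and these cells have peroxidases. However, they lack catalase, the culture is dilute, and 0.5 mM is a reasonable sublethal challenge. It would have to disappear almost immediately to leave them unstressed, which is unlikely. Our hourly samples should also catch an early response resembling the mitomycin one.

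We can conclude that mitomycin C raises RD2 copy number about fivefold relative to proS, consistent with DNA damage inducing excision and extrachromosomal replication, while 0.5 mM peroxide causes no detectable change under these conditions. We should keep that dose in the statement, and reserve claims of circular forms or increased transfer for junction PCR or mating assays.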